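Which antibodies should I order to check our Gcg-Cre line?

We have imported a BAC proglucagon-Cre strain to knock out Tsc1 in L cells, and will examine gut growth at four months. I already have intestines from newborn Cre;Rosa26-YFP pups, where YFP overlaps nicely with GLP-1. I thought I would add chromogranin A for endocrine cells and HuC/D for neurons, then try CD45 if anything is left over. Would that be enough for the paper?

Best answer: Order vimentin and α-smooth muscle actin (αSMA) to go with your GLP-1. This driver also recombines in hormone-negative mesenchymal cells inside villi, which chromogranin A, HuC/D and CD45 would all leave unidentified. Losing a tumour suppressor there can apparently drive overgrowth, although evidence for other kinds of gene is lacking.

1. Collect reporter mice at four months. The labelled mesenchyme emerges over the first few weeks of life, so your pups cannot reassure you.

2. Stain for GLP-1 and both mesenchymal markers alongside YFP. Some of these cells show vimentin and others αSMA. S100A4 is not a useful substitute.

3. Give the lamina propria its own full count, separate from the epithelium. This step matters most. Include proximal duodenum, look for spindle-shaped cells and lacteal-like strands, and cover many villi because the label comes in patches.

4. Judge each cell by location, shape and hormone content together. A minority of real L cells contain vimentin too. Resolve overlaps with confocal stacks.

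5. For each animal and region, count cells positive for both YFP and GLP-1. Divide by all GLP-1 cells for coverage, and by all YFP cells, stroma included, for specificity. Report the fraction of villi with labelled cores as well. There is no dependable figure for the stromal share, so you need your own.

6. If the cores are labelled, separate epithelium from stroma and test each for Tsc1 expression and recombination. Whole-gut PCR cannot locate the deletion.

7. Repeat the tracing in knockouts, where the population may expand. If both compartments express Tsc1, reproduce the phenotype with an epithelium-restricted driver before crediting L cells.

A direct proglucagon fluorescent reporter offers no shortcut, because it shows only present expression and misses these cells.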